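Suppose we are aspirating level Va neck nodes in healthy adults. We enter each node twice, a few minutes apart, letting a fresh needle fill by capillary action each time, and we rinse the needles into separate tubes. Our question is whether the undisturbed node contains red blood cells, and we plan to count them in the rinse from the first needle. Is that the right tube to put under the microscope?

You may remember a case where reaching for the first needle costs you something. When the aim is an Olink profile of soluble proteins from these nodes, the first flush of the second pass is richer and agrees better across donors. Blood carryover alone does not explain that signal, so you assay that flush against matched blood.

But look at what we are asking today. We want to count red cells that were there before we arrived. A puncture can cause bleeding, which means the second needle enters tissue where we may have introduced the very thing we are counting. Better protein recovery does nothing for that question.

So the ordinary choice is right. Rinse the first needle with isotonic buffer, keep its cells apart from those of the second, and count red cells and nucleated cells promptly. Even a first needle can nick a vessel on its way in, so describe the result as red cells recovered in the aspirate. For this experiment, we put the first pass under the microscope.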